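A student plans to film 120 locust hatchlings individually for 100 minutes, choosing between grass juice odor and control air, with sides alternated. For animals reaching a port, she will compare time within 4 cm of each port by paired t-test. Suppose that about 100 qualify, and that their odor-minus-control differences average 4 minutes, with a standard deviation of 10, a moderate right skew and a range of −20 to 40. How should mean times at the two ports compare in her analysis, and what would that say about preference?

The paired t-test was built for independent, roughly normal differences, such as yields from matched plots, so it is worth asking whether hatchling dwell times behave well enough. Locusts can attract one another, but filming them individually removes that source of dependence. The two times from one animal are related, which the pairing handles.

Normality is less exact, because a hatchling can settle at one port and produce a long tail. What matters, though, is the sampling distribution of the mean. With about 100 animals and moderate skew, that will be close to normal. It would take a few enormous values to overturn the result, and her largest, 40 minutes, contributes only 0.4 minutes to the mean of 4.

Excluding animals that never reach a port could introduce bias if entry depended on reaching the odor port specifically. Here either port qualifies, so the rule favors neither. The roughly 20 excluded animals would each have a difference of zero, and restoring them would lower the mean to about 3.3 minutes while leaving the evidence essentially unchanged. Alternating sides also keeps a fixed side preference from appearing as an odor effect.

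She should find that mean time is significantly greater at the grass juice port. The standard error is 10 divided by the square root of 100, or 1 minute, giving t of about 4 on 99 degrees of freedom, a two-sided p of about 0.0001, and a 95% confidence interval of roughly 2 to 6 minutes. That supports a preference for grass juice odor over the control air among hatchlings that reach a port. The effect is modest, at 0.4 standard deviations, so many individuals will still spend longer at the control port.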